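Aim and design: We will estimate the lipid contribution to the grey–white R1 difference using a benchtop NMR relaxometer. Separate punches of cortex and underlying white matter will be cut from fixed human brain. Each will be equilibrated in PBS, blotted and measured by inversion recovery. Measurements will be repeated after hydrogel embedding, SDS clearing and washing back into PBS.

Planned analysis: Cleared punches may swell up to about threefold in volume, so dilution could masquerade as lipid dependence. We will therefore remeasure them after equilibration in 47.5% 2,2′-thiodiethanol (TDE), verifying that volumes approach baseline. Defining C = R1(white) − R1(grey), we will present 1 − C(after)/C(baseline) for both PBS and TDE, treating neither as a pure lipid fraction. Medium-only tubes will accompany every session because TDE adds signal and changes relaxation. Evidence that shrinkage restores contrast is limited, so we will measure any recovery directly.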